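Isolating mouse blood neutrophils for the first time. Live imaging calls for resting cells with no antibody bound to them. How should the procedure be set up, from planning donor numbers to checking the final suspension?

Use immunomagnetic negative selection, with a kit validated for mouse blood, since it labels the unwanted cells and leaves neutrophils untouched. Aim to be imaging within two hours of bleeding.

1. Budget on 0.7 to 1 mL of blood and roughly 100,000 to 300,000 recovered neutrophils per adult mouse. Three mice is a sensible start for several chamber wells at 50,000 cells each, plus checks.
2. Prepare endotoxin-free PBS without calcium or magnesium, containing 2% heat-inactivated serum and 1 mM EDTA, or the kit's recommended buffer. Use polypropylene tubes and warm the microscope beforehand.
3. Collect by cardiac puncture under terminal anaesthesia, following your approved protocol, into EDTA at about 5 mM final. Draw slowly, remove the needle before expelling, and reject clotted samples. Save 50 µL as a resting reference.
4. Lyse red cells if the kit requires it, keeping to the stated time, then dilute and spin at 300 × g for five to ten minutes. A slightly pink pellet is better than repeated lysis.
5. Run the selection at the specified volumes and temperature, without vortexing the cells. Keep all fractions until you have counted.
6. Wash once, preferably in a swinging-bucket rotor, leaving a little liquid over the barely visible pellet. Just before imaging, resuspend in phenol red-free HBSS with calcium, magnesium, 10 mM HEPES and 0.5% low-endotoxin BSA.
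7. Stain a separate aliquot, aiming for about 90% Ly6G-positive, CD11b-positive cells and 95% viability. Resting cells keep CD62L high and CD11b close to the whole-blood reference.
8. Check that the cells look round, and that a spare well polarises with about 100 ng/mL CXCL1. Coat the glass with BSA or serum, since bare glass activates them.

If yield is poor, stain the retained fraction for Ly6G and CD41, since bound platelets can lower neutrophil recovery. If many cells carry both, depleting the donors' platelets before bleeding may help, but get ethics approval and check that the neutrophils stay resting.

Density gradients also avoid antibodies, but separate mouse blood neutrophils poorly. If you need millions of cells and can accept mixed maturity, use marrow instead. Marrow from a surplus mouse also makes a good practice run.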